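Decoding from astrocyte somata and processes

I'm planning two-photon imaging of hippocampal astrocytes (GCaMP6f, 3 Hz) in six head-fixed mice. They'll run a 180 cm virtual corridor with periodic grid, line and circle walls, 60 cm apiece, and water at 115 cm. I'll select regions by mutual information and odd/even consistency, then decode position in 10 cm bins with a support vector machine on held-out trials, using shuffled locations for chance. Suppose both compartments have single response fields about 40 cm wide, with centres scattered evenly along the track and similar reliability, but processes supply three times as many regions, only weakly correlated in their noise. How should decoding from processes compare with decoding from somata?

Processes should decode position more accurately than somata, with smaller errors, and both should beat the shuffled level of about one in 18 bins, or 5.6%.

Individual regions are similarly informative in the two compartments, so the advantage comes from numbers. Three times as many regions provide more overlapping fields at every location, and weakly correlated noise largely averages out. With independent noise, local position error would ideally shrink by roughly the square root of three, to about 60% of the somatic value. Residual correlations, limited training trials and 10 cm bins will probably make the gain smaller.

Could the decoder simply be reading which wall pattern is visible? Pure pattern responses would tend to fill the three 60 cm zones or cluster at their boundaries. Your fields are about 40 cm wide with evenly scattered centres, so they distinguish locations within a repeating pattern. Vision may help to generate them, but pattern identity alone does not explain them. Both compartments also share the same scenery, so it does not change their ranking.

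If you repeatedly subsample the processes to match the number of somata in each mouse, performance should become about equal. The processes carry more position information as a population because they give you more partly independent measurements.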